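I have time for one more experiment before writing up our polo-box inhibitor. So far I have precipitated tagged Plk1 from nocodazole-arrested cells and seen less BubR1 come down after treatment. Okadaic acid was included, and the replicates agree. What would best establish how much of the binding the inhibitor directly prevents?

Run wild-type Plk1 beside an inhibitor-resistant version that still docks phosphopeptides, and read out phosphorylated PBIP1/CENP-U, a self-primed partner. BubR1 relies on Cdk1, whose activity probably sags when Plk1 is inhibited, so its signal can roughly halve without being displaced, despite both your additives.

Normalize phospho-PBIP1 to bait, then to vehicle. The fractional drop supports direct inhibition if it occurs only on wild type and input phosphorylation is preserved. Anything lost from the fully resistant version has another cause. Not every lab sees this pattern, so check BubR1 on both baits too.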